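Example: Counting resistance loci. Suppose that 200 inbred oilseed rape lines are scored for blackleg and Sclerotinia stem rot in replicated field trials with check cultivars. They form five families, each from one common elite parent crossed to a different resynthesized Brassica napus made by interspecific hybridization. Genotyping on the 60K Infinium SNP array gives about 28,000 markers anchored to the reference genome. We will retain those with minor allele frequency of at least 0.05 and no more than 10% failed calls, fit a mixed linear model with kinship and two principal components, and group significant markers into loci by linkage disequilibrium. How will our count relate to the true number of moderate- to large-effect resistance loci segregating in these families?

Let's start with what a failed call means here. Resynthesized rapeseed frequently exchanges segments between its A and C subgenomes, deleting some stretches and duplicating others. A probe in deleted DNA has nothing to bind, so an inherited allele looks like a bad assay. Such segments can contain resistance genes.

Now we put numbers beside the filter. With about 40 lines per family, a deletion from one donor appears in roughly 20 lines, or 10% of the panel. That uses up the whole allowance, so chance segregation or a few technical failures will remove its markers. A deletion shared by two donors gives about 20% failures, and one from the elite parent about 50%. Even where markers survive, treating the nulls as missing or imputing them erases the contrast we need.

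Could flanking markers rescue us? Sometimes they will, since we have roughly ten markers per centimorgan before filtering, and long linkage blocks within families. But our model pools families, and a flanking allele that accompanies a deletion in one may accompany intact DNA in the others, diluting its effect.

We have little power to spare. A family-specific allele shifting resistance by one phenotypic standard deviation explains roughly 0.1 × 0.9, or 9%, of total variance, while a stringent genome-wide threshold with 200 lines needs around 10%. Even modest dilution therefore loses a substantial locus. Grouping by linkage disequilibrium could split a few peaks, but it also merges neighbours and is unlikely to offset these losses.

We should expect an undercount, including missed moderate- to large-effect loci in deleted segments. Before filtering, we should recover markers whose failures segregate within families and run in physical blocks, score them as presence/absence, confirm them by raw intensity or PCR, and map them alongside the SNPs with family-specific effects.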